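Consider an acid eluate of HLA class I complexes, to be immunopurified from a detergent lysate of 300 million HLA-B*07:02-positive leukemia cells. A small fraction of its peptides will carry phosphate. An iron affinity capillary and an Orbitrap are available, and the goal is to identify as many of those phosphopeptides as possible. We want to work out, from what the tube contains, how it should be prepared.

The usual first move is C18 desalting. To see its weakness, write:

signal ∝ amount present × fraction recovered × ionization efficiency.

C18 retains by hydrophobicity. Polar peptides can escape, reducing the second factor, while detergents and polymers are kept, reducing the third. Restricting acetonitrile to leave β2-microglobulin behind sacrifices hydrophobic peptides too. Retaining by polarity addresses both factors, which leads to hydrophilic interaction chromatography (HILIC).

We therefore need a polar bed. Spin 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å) onto glass fiber in a tip at 350 × g. Condition it with 100 µL apiece of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate, and water, then twice with binding solvent.

Retention requires little water, so dissolve the dried peptides, spiked with phosphopeptide standards, in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. Load, then wash with 100 µL binding solvent. More water reverses retention, so elute with 2 × 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would free proteins as well. Inspect an aliquot for polymers, β2-microglobulin, and peptide content before choosing how much to enrich.

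Lysis also liberates DNA, which can block capillaries. It follows that the original lysate needs 100 U/mL Benzonase and 2 mM MgCl₂, with no EDTA to capture the magnesium.

Finally, iron binds carboxylates, so these must be masked. Dry the eluate, and evaporate methanol from it twice. Under a fume hood, perform two treatments with 80 µL anhydrous 3 M methanolic HCl, drying after each. Fifteen minutes per treatment nearly completes conversion, so extra time mainly adds byproducts. Deliver to Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid, and search with +14.0157 Da on Asp, Glu, and C-termini.

This reasoning does not fix the size of the gain, which is uncertain for phosphopeptides. Splitting a sample between the cleanups will show it.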